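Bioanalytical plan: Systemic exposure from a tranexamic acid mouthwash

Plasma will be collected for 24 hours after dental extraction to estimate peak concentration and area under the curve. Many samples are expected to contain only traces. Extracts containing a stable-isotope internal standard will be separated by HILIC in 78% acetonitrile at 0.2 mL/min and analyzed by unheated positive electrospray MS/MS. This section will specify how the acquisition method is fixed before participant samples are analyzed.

The acetonitrile adduct, [M+ACN+H]⁺, will be evaluated as a precursor alongside [M+H]⁺. It is the drug's main ion under these conditions, and its share grows with LC flow. Defaulting to [M+H]⁺ would leave most of the signal unrecorded and could make low samples unquantifiable.

A standard will first be injected on column in full scan at the study settings, to check on our instrument for a co-eluting ion 41 units above [M+H]⁺. Flow injection will not be used, because it overstates the relative amount of [M+H]⁺. Both absolute intensities will be tracked during gas and flow adjustments.

The adduct transitions will be 199.3 → 95.1 for quantification and 199.3 → 123.2 for identity. Calibration will use area ratios to the isotope standard's adduct, which is a workable approach in plasma. Calibrators will extend to the lowest concentration required, and accuracy will be verified there.

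If the adduct is minor, [M+H]⁺ will be retained. Otherwise, one batch of low-level spiked plasma will be measured both ways, and the precursor with superior signal-to-noise, accuracy and precision will be fixed for the study.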